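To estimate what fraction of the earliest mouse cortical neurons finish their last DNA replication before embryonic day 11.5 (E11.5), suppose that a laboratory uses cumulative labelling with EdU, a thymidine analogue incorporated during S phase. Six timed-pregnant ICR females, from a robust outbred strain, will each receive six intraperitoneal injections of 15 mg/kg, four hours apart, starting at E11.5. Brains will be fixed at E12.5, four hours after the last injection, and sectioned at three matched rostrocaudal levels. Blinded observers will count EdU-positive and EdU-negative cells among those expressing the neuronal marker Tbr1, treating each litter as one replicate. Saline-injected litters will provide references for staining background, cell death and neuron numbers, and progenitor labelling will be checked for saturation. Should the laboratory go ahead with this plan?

The estimate depends on an unlabelled neuron really having finished replication before the first injection, so the gaps between doses come first. EdU remains available for roughly an hour after each injection, leaving about three hours uncovered. S phase in early cortical progenitors typically lasts around four hours or longer, so very few cells could pass through it entirely between pulses. The saturation check would expose a serious shortfall in delivery. Cells entering S phase after the last pulse have too little time to finish it, divide and become Tbr1-positive neurons before fixation.

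Continued division also halves the label, which could in principle make late-born neurons look early. With cycles of roughly eight to ten hours, however, there are only two or three divisions in the whole experiment, and fresh EdU arrives during each cycle. Dilution should not produce false negatives.

Toxicity deserves more thought, because DNA containing EdU can stall cells or kill them in later cycles. Losing labelled cells would inflate the unlabelled fraction. But the individual doses are modest, exposure lasts only a day, and the saline litters provide the relevant comparisons. Appreciable killing should appear as extra cell death, while appreciable arrest should appear as fewer neurons, so you would be unlikely to be misled without noticing.

Finally, the population itself is growing, and some Tbr1-positive cells migrate in tangentially from outside the local ventricular zone. EdU reaches the whole embryo, so those arrivals still carry a valid record of their last replication. Fixing at one age and matching section levels defines the denominator as the Tbr1-positive neurons present there at E12.5, which is a reasonable meaning of the earliest neurons. Differences in developmental stage between litters will add scatter, and treating the litter as the replicate accounts for that properly.

Yes, the laboratory should go ahead as planned. I am fairly confident that none of these effects would materially distort the estimate without showing up in the controls you have described.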